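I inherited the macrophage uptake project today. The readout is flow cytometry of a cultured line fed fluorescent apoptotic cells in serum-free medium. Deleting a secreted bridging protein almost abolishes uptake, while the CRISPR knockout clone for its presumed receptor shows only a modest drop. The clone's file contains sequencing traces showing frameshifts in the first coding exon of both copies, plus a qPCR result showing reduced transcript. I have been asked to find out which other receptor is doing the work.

Before I look for another receptor, what tells me this one is gone? The traces describe DNA and the qPCR describes RNA. Neither excludes a shorter protein made from a later start, which might handle most of the uptake. If I knock out a second gene in a partly active clone and uptake falls, I won't know whether I hit a parallel route or weakened the same one.

So I'll blot the clone and parental cells under assay conditions. I need antibodies against both ends, because either alone could miss a truncated product.

If there is any doubt, I'll excise the coding region and confirm protein loss in two independent clones. Those will also show me which bands are nonspecific.

The deciding run puts both new clones, the inherited clone, the bridging protein null and parental cells on one plate. I'll record the fraction that take up targets and the signal per positive cell, then check with a different label.

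If the new clones fall as low as the bridging protein null, I have no missing activity to chase, although a co-receptor remains possible. If they stay higher, they become my starting cells for double knockouts.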